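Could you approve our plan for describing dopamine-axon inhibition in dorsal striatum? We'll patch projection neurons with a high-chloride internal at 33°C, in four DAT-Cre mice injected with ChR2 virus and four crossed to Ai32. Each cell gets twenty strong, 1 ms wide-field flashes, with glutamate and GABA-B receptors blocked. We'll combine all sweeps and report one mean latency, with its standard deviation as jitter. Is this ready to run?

You are combining times from two groups whose responses are triggered by slightly different means. If one trigger adds the same wait on every trial, that group's times all move together and stay just as tightly clustered. Mix two tight clusters, however, and the gap between them looks like scatter.

Here the slower trigger is likely to be Ai32, presumably because axons with less opsin reach threshold later. Your combined mean would describe neither group, and your standard deviation would make a precise synapse look sloppy.

With flashes like yours, reporter expression can delay these currents without making their timing detectably more variable. So keep the recordings as planned, at about 5 mW/mm² every 30 seconds for everyone, and change the analysis. Measure from flash onset to current onset in each sweep, and calculate a mean and a standard deviation for each cell. Compare each measure between routes with a Mann–Whitney test and a confidence interval. Report two latencies, expecting the Ai32 one to be longer, with similarly low jitter beside each.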